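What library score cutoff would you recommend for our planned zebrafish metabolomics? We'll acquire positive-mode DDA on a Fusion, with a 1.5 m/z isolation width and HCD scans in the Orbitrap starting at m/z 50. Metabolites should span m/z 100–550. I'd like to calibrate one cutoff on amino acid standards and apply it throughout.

You'd be calibrating in one corner of a wide range and trusting the rest. That fails wherever response varies along the range, because the standards never sample the weak region. Your amino acids could score beautifully while larger metabolites, short of their heavy fragments, fall below the cutoff and are discarded.

Specifically, Fusion HCD scans can lose sensitivity above about five times their first mass, with transmission the probable cause. A start of 50 suits a Q Exactive, but here may degrade precursors beyond 250.

The evidence across labs is mixed, so add standards near 350 and 500 and compare their absolute heavy-ion signals at starts of 50, 70, 85 and 100, keeping energy and filling steady. If they improve, acquire from about 85, with a separate scan from 50 for small precursors. Then choose your cutoff over the mass range shared with the library, checking heavy standards separately.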